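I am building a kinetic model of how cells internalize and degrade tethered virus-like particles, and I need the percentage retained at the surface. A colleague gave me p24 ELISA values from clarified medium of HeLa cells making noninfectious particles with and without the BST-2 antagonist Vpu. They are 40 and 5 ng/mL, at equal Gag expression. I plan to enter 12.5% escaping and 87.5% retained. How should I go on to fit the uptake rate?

Hold off on the fit, because those readings cannot supply either percentage. Without Vpu, much of the p24 reaching the medium may be free protein. Your eightfold difference is a probable floor, and the particle difference might be 20–40-fold. Your model would then overstate escape severalfold and pass that error into the fitted rates.

Not every laboratory finds this discrepancy, so ask your colleague to measure it. They should keep input aliquots, pellet equal volumes at 23,000 g for three hours, and verify that pellet and supernatant amounts together recover the input. For each condition, calculate f = pellet p24 / input p24. Then use:

Pellet ratio = 8 × f(with Vpu) / f(without Vpu).

After confirming the ratio with an immunoblot dilution series, fit your model's relative release to its reciprocal, assuming similar Gag content per particle. This captures only the restriction that Vpu relieves, so do not assume that every particle escapes when Vpu is present.

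If no medium is available, explore ratios from eight upward and show how much the uptake rate depends on that choice.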